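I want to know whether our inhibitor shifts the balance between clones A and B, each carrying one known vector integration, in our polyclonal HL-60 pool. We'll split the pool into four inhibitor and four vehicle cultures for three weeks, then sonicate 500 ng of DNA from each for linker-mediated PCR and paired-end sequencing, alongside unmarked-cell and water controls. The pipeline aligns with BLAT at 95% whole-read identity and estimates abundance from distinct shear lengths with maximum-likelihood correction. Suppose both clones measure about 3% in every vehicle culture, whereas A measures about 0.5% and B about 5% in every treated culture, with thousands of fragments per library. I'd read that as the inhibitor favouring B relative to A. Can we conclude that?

The quantity of interest is the ratio of B to A. It is about 1 in vehicle and about 10 after treatment, and changes in other clones cancel out of it. A real shift would give this result, so the issue is whether an artefact could do so too.

Alignment at 95% whole-read identity, linker ligation and PCR may recover one junction better than the other. However, each junction has the same sequence in both arms, so a fixed recovery bias cancels when the ratios are compared. With one known integration per clone, there is also no ambiguity about which site represents which clone.

Shear-length counting saturates when independent fragments share a length. For an illustrative 3,000 fragments, 3%, 0.5% and 5% correspond to about 90, 15 and 150 fragments. With a few hundred possible lengths, collisions are moderate and are what the likelihood correction addresses. Any remaining saturation would compress the difference.

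Sampling is the next candidate. The 500 ng input represents roughly 80,000 cells, so even a 0.5% clone contributes hundreds of templates. A count of 15 has about 25% Poisson error, far too little to produce a tenfold shift repeatedly. Random drift during culture would likewise scatter the replicates instead of separating all four treated cultures from all four controls. The unmarked-cell and water controls test for spurious junctions and contamination, neither of which would be expected to follow treatment so consistently.

The measurement does not reveal whether A dies, arrests or differentiates, whether B grows faster in absolute terms, or whether either integration causes the response. The proposed reading claims none of these things.

The conclusion therefore holds: over three weeks in this pool, the inhibitor favours B relative to A, by roughly tenfold.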